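Staining for c-fos is meant to identify activated neurons. In mouse hunger-promoting cells, however, stimulating an engineered Gs-coupled receptor increases feeding while the stain stays unchanged, for unknown reasons. Judged by that marker, a working receptor would be discarded.

Killing assays for nucleases can also mislead. A cut near a dispensable chromosome end in fission yeast leaves nearly every cell alive, because recombination supplies a new end. In each case, detection depends on a further consequence that real activity need not have.

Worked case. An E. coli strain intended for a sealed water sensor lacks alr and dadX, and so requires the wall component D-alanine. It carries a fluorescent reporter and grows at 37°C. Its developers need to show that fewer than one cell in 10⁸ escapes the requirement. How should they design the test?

The activity is now escape, and the further consequence is a colony. Thin-walled escapees probably rupture on LB, so the strain could pass undeservedly. Osmoprotective agar can reveal about tenfold more, and an improvement seen on LB, such as that from deleting metC, may not hold there.

Keep the colony count, but run it on both LB and brain-heart infusion agar with 100 g/L sucrose and 5 mM magnesium sulfate. Spread at least 10⁹ washed viable cells per medium across several plates, count to a plateau, and restreak on the same medium. If nothing grows, the 95% upper bound is three divided by the cells plated. Declare a pass only if both media meet the limit.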